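Standard tuberculosis medium contains no vitamin B12. Add some, and strains with a faulty MetH enzyme become far more sensitive to sulfonamides, because the vitamin shuts off their backup enzyme. Host cells probably supply B12, so the routine test can miss a real weakness.

My other reading was on SEC23A, which helps cells export proteins. Depleting it hardly affects cells with little to ship, but clearly delays heavy producers, probably because its relative SEC23B can manage only light traffic. In both cases, it takes a second burden to expose the defect.

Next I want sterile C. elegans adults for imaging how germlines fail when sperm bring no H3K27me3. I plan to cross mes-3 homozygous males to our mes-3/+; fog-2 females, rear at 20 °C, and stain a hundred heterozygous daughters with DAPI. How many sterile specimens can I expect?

I'm counting on a defect without asking what burden exposes it. Unmarked sperm are my faulty MetH or missing SEC23A, and the mother's background may be my B12 or heavy traffic. So I might get very few, waste the session, and decide that one good mes-3 copy repairs everything. The resemblance is only a pattern, since the worm mechanism is unknown.

What's reported, without comparative data, is that mothers must be both mes-3/+ and fem-2(ts). My fog-2 stock supplies only half of that, so I can't forecast its yield. I'll use mes-3(bn35)/hT2-GFP; fem-2(b245ts) for both parents, put L4s at 24 °C, and take their feminized green daughters as mothers. Mating and rearing will be at 15 °C. Roughly seven in ten heterozygotes should then be sterile. If a fog-2 plate alongside stays fertile, I'll suspect mothers and temperature before zygotic rescue.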